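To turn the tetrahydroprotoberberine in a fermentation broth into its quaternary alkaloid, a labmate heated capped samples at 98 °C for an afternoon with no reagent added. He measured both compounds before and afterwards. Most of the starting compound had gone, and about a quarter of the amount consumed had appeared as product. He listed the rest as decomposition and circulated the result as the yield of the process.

That report may understate attainable product about fourfold. Substrate disappears early in the oxidation, while product keeps forming long afterwards, probably from partly oxidized intermediates. He should plan on roughly 36 hours of heating, sample capped replicates with equal headspace through 48 hours, and stop only when product stays level within replicate error over many hours. He should then subtract the product present before heating and divide by starting substrate, all in molar units. Yields vary widely among broths, and only the deficit left at his own plateau counts as loss.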